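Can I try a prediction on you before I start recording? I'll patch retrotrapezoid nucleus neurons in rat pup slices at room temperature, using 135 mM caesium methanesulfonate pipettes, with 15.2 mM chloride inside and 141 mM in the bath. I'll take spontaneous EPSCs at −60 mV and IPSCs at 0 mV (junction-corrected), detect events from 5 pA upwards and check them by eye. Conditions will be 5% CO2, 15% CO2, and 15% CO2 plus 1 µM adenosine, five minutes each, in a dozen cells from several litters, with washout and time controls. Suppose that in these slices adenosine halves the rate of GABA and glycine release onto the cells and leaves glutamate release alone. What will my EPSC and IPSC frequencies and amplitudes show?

Your solutions put the chloride reversal potential at about −57 mV. At −60 mV, that leaves only 3 mV of driving force, so an IPSC of 30 pA at 0 mV becomes less than 2 pA, below your threshold. At 0 mV, glutamate currents are near reversal and IPSCs are clearly outward.

The CO2 does more than acidify the bath, though. It supplies intracellular bicarbonate, which passes through GABA and glycine receptors and could shift their reversal positive by roughly 5 to 10 mV. Your largest IPSCs might then cross 5 pA at −60 mV. To fake even a 20% fall in EPSC frequency, however, they would need to make up 40% of the counted events. That is unlikely for events hovering near threshold, and you can check by seeing whether inward events survive glutamate receptor blockade in 15% CO2.

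Caesium also blocks potassium channels, including those that adenosine opens, so it will mask much of any postsynaptic response. It is confined to the recorded cell, however, and leaves the presynaptic effect intact.

Comparing adenosine with 15% CO2 alone, you should see IPSC frequency fall by about half and recover on washout, with little change in IPSC amplitude. EPSC frequency and amplitude should stay essentially unchanged. Mean IPSC amplitude could dip slightly if large, multiquantal events are preferentially lost, but the main result should be a selective drop in inhibitory event frequency.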